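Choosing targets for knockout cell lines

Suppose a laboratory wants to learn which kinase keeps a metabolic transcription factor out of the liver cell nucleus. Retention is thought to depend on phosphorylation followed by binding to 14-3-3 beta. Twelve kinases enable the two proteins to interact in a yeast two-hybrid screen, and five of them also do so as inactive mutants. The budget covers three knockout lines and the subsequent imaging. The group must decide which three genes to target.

The choice depends chiefly on which kinases are allowed to compete. Restricting it to the seven that need activity in yeast could exclude the true regulator. A kinase bound to 14-3-3 may also contact the transcription factor, and that bridge can drive a sensitive reporter even when the kinase's ability to phosphorylate the factor has been removed. Conversely, needing activity in yeast does not guarantee phosphorylation in mammalian cells. The evidence is too limited to give a rate for either error, so assess each hit as follows.

1. Repeat the yeast assay with inactive-kinase and empty-prey controls. Remove hits that fail to repeat or do not need prey. Where the mutant supports growth, keep the hit and leave its phosphorylation status undetermined.
2. Test both forms of each kinase for co-immunoprecipitation with 14-3-3. Association makes bridging credible while leaving phosphorylation possible.
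3. For every retained hit, transfect mammalian cells with the factor plus active kinase, inactive kinase or empty vector, and verify comparable expression. Immunoprecipitate the factor and calculate P = phosphoprotein stain signal / total protein signal.
4. Incubate equivalent lysates with immobilized recombinant 14-3-3 and calculate B = bound factor / input factor.
5. Shortlist kinases whose active form increases both P and B over both controls by more than the variation between replicates. The mutant's yeast phenotype has no veto here. Describe negative results as "not detected", because one extra site may be invisible on a heavily phosphorylated factor.
6. Titrate active and inactive forms against a reporter of the factor's transcriptional activity. Begin with shortlisted kinases that needed catalysis in yeast and do not bind 14-3-3, whose results are simplest to read, and then test the others.

Spend the knockout budget on up to three shortlisted kinases with convincing activity-dependent effects. Those lines will test what overexpression cannot, which is whether the endogenous enzyme matters. Assigning the responsible site will still take a non-phosphorylatable mutant of the factor, and demonstrating direct phosphorylation will take purified proteins.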